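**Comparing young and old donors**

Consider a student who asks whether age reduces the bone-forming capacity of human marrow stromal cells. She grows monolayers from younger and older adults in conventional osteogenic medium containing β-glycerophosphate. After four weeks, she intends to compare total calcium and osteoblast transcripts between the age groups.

She should replace β-glycerophosphate with 3 mM sodium phosphate, pH 7.4. Phosphate release from the ester varies with donor, culture age and feeding, and phosphate itself shifts osteoblast transcripts, confounding her comparison. She should also extract Tris-washed layers in acid and measure calcium and phosphate colorimetrically. A molar calcium-to-phosphate ratio far below bone's 1.63 signals probable precipitation that infrared spectra can miss, so more deposit need not mean better mineral. Evidence is modest and varies among laboratories, so she should confirm that phosphate remains steady in her spent medium.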